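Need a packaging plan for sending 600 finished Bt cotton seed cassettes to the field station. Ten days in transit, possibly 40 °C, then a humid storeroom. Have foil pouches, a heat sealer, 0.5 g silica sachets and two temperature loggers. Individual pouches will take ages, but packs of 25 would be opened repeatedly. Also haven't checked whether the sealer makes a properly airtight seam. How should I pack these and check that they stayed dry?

I'd pack them in tens, or roughly one day's use, giving about 60 pouches. Add two fresh sachets each, seal somewhere dry, and label them to be used the day they're opened.

Test the sealer first. Squeeze five sealed, air-filled pouches underwater for 30 seconds. If they bubble or peel easily, adjust the heat or time and retest. Double-seal the real ones.

Ship in an insulated box, with one logger among the pouches and one outside the insulation, then store in a lidded tub off the floor.

The loggers won't show dryness, so add humidity indicator cards or indicating silica, checked on opening. On arrival and monthly, run negative and weak Bt-positive extracts, comparing with results from cassettes kept at home. Set aside any damp packs.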